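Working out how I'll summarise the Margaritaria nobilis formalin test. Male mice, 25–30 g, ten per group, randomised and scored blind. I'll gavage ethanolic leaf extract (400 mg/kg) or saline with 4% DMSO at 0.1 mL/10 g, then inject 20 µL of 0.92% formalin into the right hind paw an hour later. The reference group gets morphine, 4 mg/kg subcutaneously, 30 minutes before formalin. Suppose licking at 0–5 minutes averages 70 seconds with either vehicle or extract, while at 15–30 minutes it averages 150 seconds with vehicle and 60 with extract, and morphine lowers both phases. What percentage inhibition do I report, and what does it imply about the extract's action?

Formalin produces two bouts of licking. The first, at 0–5 minutes, comes mainly from direct activation of nociceptors in the paw. The second, at 15–30 minutes, depends on inflammatory mediators, continuing nerve input and sensitisation in the spinal cord. Opioids such as morphine reduce both, whereas anti-inflammatory drugs typically reduce mainly the second. I should therefore calculate each phase separately, as 100 × (vehicle mean − treated mean)/vehicle mean.

For the early phase, that gives 100 × (70 − 70)/70 = 0%. For the late phase, it gives 100 × (150 − 60)/150 = 60%.

Since licking is a movement, could the extract simply be making the mice drowsy or clumsy? Impairment strong enough to remove 60% of the licking should also reduce the early response, yet the same mice lick for the full 70 seconds an hour after gavage. Sedation would have to be absent at 60–65 minutes after dosing and pronounced by 75–90 minutes, which is an unlikely time course. The unchanged early phase thus argues well against it. Morphine's effect also confirms that the assay could detect an early reduction if there were one.

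I'll report that the extract, at 400 mg/kg orally, inhibited late-phase licking by 60%, with no inhibition of the early phase. Alongside those percentages I'll give the mean licking times and their spread for the ten mice per group, and compare treatments with vehicle within each phase, for example by ANOVA with Dunnett's test.

The result indicates antinociceptive activity selective for the inflammatory phase, unlike morphine's suppression of both phases. It is consistent with the extract reducing inflammatory signalling or the sensitisation that accompanies it, although the pattern alone does not identify a molecular target.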